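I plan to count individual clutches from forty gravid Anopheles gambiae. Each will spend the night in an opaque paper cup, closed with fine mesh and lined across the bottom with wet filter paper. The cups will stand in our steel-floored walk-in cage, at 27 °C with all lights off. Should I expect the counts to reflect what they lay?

Best answer: Darkness and a big shiny floor make me ask whether anything competes with the collecting surface. Counts fall short when animals can leave their eggs on some other surface that resembles it. Females flying loose in a cage like yours often lay on the steel, probably taking it for water, which is why a shared dish is put near their shelter and dimly lit overnight.

That loss requires access to the floor, though, and yours are shut in cups. They can't reach the steel, and the only floor available is the paper you will examine.

So yes, expect the counts to represent the eggs laid that night, with the ordinary possibility that some females won't lay. Leave the lights off as planned, and count each cup's eggs under a dissecting microscope in the morning.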